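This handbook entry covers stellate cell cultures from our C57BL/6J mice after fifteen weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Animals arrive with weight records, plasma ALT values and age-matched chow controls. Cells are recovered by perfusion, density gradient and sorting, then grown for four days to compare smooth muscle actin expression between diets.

Most people first try the chow protocol with extra care, but these livers probably bring their own gut bacteria.

1. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to all buffers following EGTA, because bacteria accompany the cells throughout.
2. Continue antibiotics after plating and inspect daily, because sterility is unconfirmed.
3. Match the controls, because effects on the cells are untested.
4. Sort green-autofluorescent, droplet-laden cells gently, because they break easily and are probably stellate, even in fibrosis.
5. Stain for desmin, CD45 and F4/80, because macrophages can resemble them.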